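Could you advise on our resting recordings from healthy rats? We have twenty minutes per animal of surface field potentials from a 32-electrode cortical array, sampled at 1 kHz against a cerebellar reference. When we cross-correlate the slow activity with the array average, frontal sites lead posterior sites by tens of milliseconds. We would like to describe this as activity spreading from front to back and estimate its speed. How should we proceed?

Go ahead with the usual propagation analysis. Lag maps can mislead in resting BOLD, where cortical delays most likely reflect how quickly local vessels respond. There, a synchronous trigger can mimic a wave, and the delays persist in network signals after global signal removal. Evidence on that is mixed, so check it with synchronous stimulation if you ever add fMRI.

Your measurements are field potentials. No vascular response stands between the neural activity and your signal, so there is no hemodynamic timing to correct.

Apply the same zero-phase filter to every channel and discard movement artifacts. Find each electrode's lag at its peak correlation with the array average, retaining peaks that exceed a null preserving autocorrelation. Fit lag = a + bx + cy, where x and y are electrode coordinates. The vector (b, c) points along the direction of spread, and apparent speed is 1/√(b² + c²).

Confirm that the direction repeats in both halves of each recording and across rats. If it does, report a front-to-back progression of neural activity.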